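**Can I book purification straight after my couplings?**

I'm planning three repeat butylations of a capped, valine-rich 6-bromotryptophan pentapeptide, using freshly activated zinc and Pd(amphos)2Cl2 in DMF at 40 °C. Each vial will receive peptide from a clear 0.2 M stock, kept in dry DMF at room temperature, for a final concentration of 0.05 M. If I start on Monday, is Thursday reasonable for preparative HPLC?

**Best answer:** Timetables tend to slip when a nonpolar substrate has to react in a solvent that may leave it solid, since only the dissolved portion reacts readily. Hydrophobic bromotryptophan pentapeptides can stall and lose bromine in neat DMF, probably for this reason, and those need time set aside for trying DMF-rich mixtures with DMSO.

For that explanation to apply, though, the peptide must be poorly soluble at the working concentration. Yours stays dissolved in the same solvent at four times that concentration, and at a lower temperature.

Stay with DMF and book Thursday. Degas the solutions on Monday, set up with 4.4 equivalents of zinc, 10 mol% catalyst and four equivalents of iodide, and stir for 24–48 hours. On Wednesday, cool, centrifuge and run your routine LC-MS.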